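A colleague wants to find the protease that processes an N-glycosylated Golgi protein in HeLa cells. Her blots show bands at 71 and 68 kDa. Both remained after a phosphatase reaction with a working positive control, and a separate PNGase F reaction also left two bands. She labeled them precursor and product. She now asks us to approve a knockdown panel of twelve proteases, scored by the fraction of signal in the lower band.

Treat the deglycosylated protein with phosphatase before ordering any siRNAs. Her score measures processing only if the lower band is a cleavage product, and a phosphorylation doublet can pass both tests she ran. Sugars can perhaps hide the shift, or sugars and folding can block access to the phosphate. Her positive control addresses neither.

She should denature one lysate, quench the SDS with nonionic detergent, and compare mock treatment, each single digest, and PNGase F followed by phosphatase with cofactors. Handling should be identical, with proteases inhibited and no phosphatase inhibitors added.

Approval depends on whether the pair left by PNGase F survives the second enzyme. If it merges, retains roughly its total intensity, and stays split in an additional reaction containing phosphatase inhibitors, her score probably reflects phosphorylation. The panel would then be pursuing a cut that may not exist. If it survives complete digestion, cleavage gains support, alongside O-glycosylation and alternative initiation, with resistant phosphate still possible.

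The precedent for such merging is slim, but checking costs one blot.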